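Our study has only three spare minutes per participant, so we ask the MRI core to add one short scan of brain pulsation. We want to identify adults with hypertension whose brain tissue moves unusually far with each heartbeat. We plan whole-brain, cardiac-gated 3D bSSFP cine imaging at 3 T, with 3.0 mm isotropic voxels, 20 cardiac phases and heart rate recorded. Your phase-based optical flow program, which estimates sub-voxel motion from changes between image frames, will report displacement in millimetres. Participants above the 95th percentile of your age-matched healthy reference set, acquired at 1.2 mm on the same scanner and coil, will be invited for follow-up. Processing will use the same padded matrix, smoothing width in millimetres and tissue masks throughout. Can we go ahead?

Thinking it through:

Brain tissue moves roughly 0.05 to 0.2 mm with each heartbeat. That is about 4 to 17 percent of a 1.2 mm voxel, but only 2 to 7 percent of a 3.0 mm voxel. My first worry is noise, although the larger voxel holds nearly sixteen times the volume, and the extra signal should offset much of that loss. Timing also seems acceptable, since twenty phases give frames about 50 ms apart at 60 beats per minute, and heart rate is recorded.

The comparison with the reference troubles me more. The program infers movement from local phase shifts in edges and texture, treating intensity changes as moving structure. At 1.2 mm, it can separate many tissue boundaries from the adjacent cerebrospinal fluid. At 3.0 mm, these share voxels. Averaging differently moving structures can shrink the estimate, while flow-related changes in the bright bSSFP fluid signal can masquerade as tissue motion. I cannot predict the net direction, and it probably varies by region. Hypertension-associated atrophy could add further fluid contamination.

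Would identical processing remove the difference? The finest recoverable spatial period is 2.4 mm in the reference and 6 mm in the new scan. Padding only interpolates, so it cannot restore the missing detail. Equal smoothing of the motion field cannot undo biased estimates, and identical masks cannot unmix voxels. The cutoff is sensitive to this: in a normal distribution, an upward bias of half a standard deviation raises referrals from 5 to about 13 percent, while the same downward bias lowers them below 2 percent.

I would not go ahead with the existing cutoff, because I think resolution bias is likely to misclassify people. Keep the short scan, but rebuild the reference percentiles by cropping the healthy k-space data to 3.0 mm and reprocessing. Before issuing invitations, scan a small group, including hypertensive adults, at both resolutions to confirm that cropped and directly acquired data agree and that high movers still rank high.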